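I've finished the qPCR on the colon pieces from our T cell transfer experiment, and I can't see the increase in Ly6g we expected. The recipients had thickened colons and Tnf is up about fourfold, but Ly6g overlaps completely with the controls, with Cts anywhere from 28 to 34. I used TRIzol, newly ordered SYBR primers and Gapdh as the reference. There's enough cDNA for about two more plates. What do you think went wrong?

Probably nothing went wrong with your technique. Ly6G is abundant on neutrophils, but they make its transcript mainly during development in the marrow and carry little in tissue. Cts of 28 to 34 could therefore be mostly background, even with a substantial infiltrate. The thickening and Tnf suggest the transfer worked.

Distal colonocytes also express Ly6g, even in healthy mice, while proximal ones express little or none. Sampling position or epithelial loss could therefore scatter your Cts and hide an increase, so check whether the lowest Cts came from the most distal pieces.

Before using more cDNA, look at your existing melt curves, since the new primers are the next suspect. Multiple peaks or a matching product in the water wells suggest nonspecific amplification or contamination. TRIzol can also carry over genomic DNA, which a no-RT control will reveal and DNase will remove. Check too that Gapdh is within about a cycle between groups.

I'd use one plate for S100a8, S100a9, Cxcr2 and Csf3r, plus Hprt as a second reference, with validated intron-spanning primers. The S100 genes are sensitive but also expressed by inflammatory monocytes and inflamed epithelium, while Cxcr2 and Csf3r are more selective. If all four rise, you have good evidence of neutrophil recruitment. Test the primers on a little pooled cDNA first, and save the rest for repeats.

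If they stay flat, or you need actual numbers, stain sections for neutrophil elastase or MPO (which also labels some monocytes), with EpCAM to exclude epithelium. Any H&E slides you already have may settle it sooner.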